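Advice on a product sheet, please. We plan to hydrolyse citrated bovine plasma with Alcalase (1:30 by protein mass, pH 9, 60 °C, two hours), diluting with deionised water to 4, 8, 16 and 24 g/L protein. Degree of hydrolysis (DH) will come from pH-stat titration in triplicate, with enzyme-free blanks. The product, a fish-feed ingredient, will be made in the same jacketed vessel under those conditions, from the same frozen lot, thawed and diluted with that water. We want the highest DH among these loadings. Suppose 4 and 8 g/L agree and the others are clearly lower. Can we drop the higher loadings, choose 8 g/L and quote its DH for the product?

My first question is why DH would fall with loading when the enzyme to protein ratio is fixed. Plasma brings its own protease inhibitors, salts and citrate, and all become more concentrated as you dilute less. Inhibition by released peptides, or aggregation at 60 °C, could contribute too. A decline is therefore plausible, and you don't need to identify its cause to choose among these four loadings.

Could the ranking be a titration artefact? At pH 9, absorbed carbon dioxide consumes base, which would flatter the dilute samples most, but subtracting enzyme-free blanks at each loading should largely remove that. The agreement between 4 and 8 g/L also argues against it, since a fixed background would inflate the lower one about twice as much. The newly released amino groups are almost fully deprotonated at this pH and temperature, so the conversion from base consumed to bonds cleaved is not very sensitive to the assumed pK.

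That leaves whether the number carries over to production. Inhibitor content can vary between plasma lots, calcium in process water can change Alcalase stability, and a different vessel can change heating and mixing. Here, though, you have the same frozen lot, the same deionised water, the same vessel and the same conditions. The trial is effectively the production process, so I see no substantial reason for its DH to shift.

Yes, I'd go ahead with good confidence. Drop 16 and 24 g/L and choose 8 g/L, which gives the same DH as 4 g/L with twice the protein per batch. Quote its blank-corrected mean and spread as DH by pH-stat under the stated conditions.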